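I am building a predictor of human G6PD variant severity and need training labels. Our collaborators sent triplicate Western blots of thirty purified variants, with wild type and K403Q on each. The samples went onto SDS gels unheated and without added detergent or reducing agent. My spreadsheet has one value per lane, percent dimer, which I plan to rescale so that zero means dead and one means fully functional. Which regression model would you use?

Rebuild the labels before choosing a model, because that scale could award its best scores to inactive proteins. Functional G6PD runs as roughly 70% monomer on these gels. Severe variants with defective structural NADP+ binding can hold together as a dysfunctional dimer that trails the normal one. Your single percentage merges the two forms.

1. Ask whether all samples had identical incubations, since buffer and ligands alter assembly. If repeats are needed, a suitable condition is 850 nM protein, 50 mM Tris (pH 7.4) and 150 mM NaCl, held at 23 °C for 30 minutes.
2. Go back to the images, which is the essential step. Near 116 kDa, measure the top, middle and bottom bands individually, then measure the monomer. Request new gels if the bands are merged.
3. Subtract background, and divide each intensity by the total of those four in its lane.
4. Make sure the triplicates are independent runs, and test each fraction against wild type using one-way ANOVA with Dunnett's test.
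5. Label variants with elevated top dimer and depleted monomer as suspected defective. You may provisionally treat more top dimer as worse, but the evidence is too slight to make it a precise severity scale.
6. Label variants resembling wild type as unresolved. Milder deficiency variants often look normal, so only specific activity and thermostability should break those ties.
7. Have your collaborators confirm that the shift is lost on a fully denaturing gel, and examine flagged proteins by activity and size-exclusion chromatography. Expect poor activity and loss of tetramer if the flag is right.

This pattern has not held uniformly across labs, so check that your K403Q lanes show it before relabeling anything. Then start with a simple regularized regression, given that you have only thirty variants. Use measured activity as the target, and keep the top-dimer fraction as supporting evidence of a structural defect.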